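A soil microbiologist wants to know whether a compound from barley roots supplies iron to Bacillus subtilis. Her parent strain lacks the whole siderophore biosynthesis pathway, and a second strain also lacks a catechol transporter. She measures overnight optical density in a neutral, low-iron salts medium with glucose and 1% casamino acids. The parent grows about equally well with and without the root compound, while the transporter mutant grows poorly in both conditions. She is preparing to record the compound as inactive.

**1. Why is that verdict premature?**

Commercial casamino acids can contain catechol-like iron carriers. Her untreated parent may already be importing them, which would hide any benefit from the root compound and leave the mutant starved. The evidence comes from two staphylococcal species, so in Bacillus this is only a possibility to test.

**2. How should she test it?**

She should wash both strains and grow them without root compound, with and without casamino acids, each with and without about 20 µM FeCl₃. If the supplement favors the parent and iron closes the gap, she should suspect a carrier and confirm by complementing the transporter. A gap that survives added iron suggests another defect.

**3. How can she then judge the compound?**

She should omit the hydrolysate, supplying purified amino acids if needed. Both strains must grow poorly unaided and well with iron, and a known usable catechol must rescue only the parent. She then subtracts untreated from treated blank-corrected OD. A gain that shrinks in the mutant and returns with complementation indicates uptake through this transporter.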